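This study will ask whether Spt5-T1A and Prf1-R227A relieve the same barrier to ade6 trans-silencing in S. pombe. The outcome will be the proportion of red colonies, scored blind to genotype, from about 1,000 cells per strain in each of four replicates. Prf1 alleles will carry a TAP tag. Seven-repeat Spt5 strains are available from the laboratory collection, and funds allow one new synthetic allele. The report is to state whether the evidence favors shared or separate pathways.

The new allele will be endogenous Spt5 with T1A in all eighteen repeats. Seven-repeat doubles will be classed as triple mutants, because shortening creates synergy despite a normal-looking control. The primary comparison will include wild type, both singles, the double, and tagged wild-type Prf1 with each array. Given single frequencies a and b and negligible background, we will compare the double's confidence interval with a + b − ab (independence) and max(a, b) (epistasis), leaving additivity open if both fit. Only native-length results, read with binding evidence and cell-separation phenotypes, will determine the pathway assignment.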